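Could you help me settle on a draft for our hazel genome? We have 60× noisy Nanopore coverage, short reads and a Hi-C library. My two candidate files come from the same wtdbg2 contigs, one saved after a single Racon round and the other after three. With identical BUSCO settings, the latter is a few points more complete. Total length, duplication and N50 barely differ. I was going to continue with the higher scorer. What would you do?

Files like these arise when an assembler lays out the reads once and a polisher then revises the bases repeatedly. Correcting small insertions and deletions restores reading frames, so BUSCO recognizes more genes while the joins stay as they were.

A lower score deserves a closer look when it belongs to a separate assembly. In particular, wtdbg2 runs seeded with ordinary and with homopolymer-compressed k-mers can hold different genes and have different gaps. There you would compare BUSCO identifiers and contig alignments, and merge complementary runs. Your files descend from the same contigs, however. The earlier one has no alternative joins to contribute, and any gene complete only there reflects a difference in consensus or gene prediction.

Go ahead with the three-round file. Polish it with the short reads, for which three Pilon rounds are a reasonable start, and purge haplotigs using cutoffs from your own coverage histogram. Check for missing or duplicated content against short-read k-mers, then scaffold and correct any misjoins visible in the Hi-C map.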